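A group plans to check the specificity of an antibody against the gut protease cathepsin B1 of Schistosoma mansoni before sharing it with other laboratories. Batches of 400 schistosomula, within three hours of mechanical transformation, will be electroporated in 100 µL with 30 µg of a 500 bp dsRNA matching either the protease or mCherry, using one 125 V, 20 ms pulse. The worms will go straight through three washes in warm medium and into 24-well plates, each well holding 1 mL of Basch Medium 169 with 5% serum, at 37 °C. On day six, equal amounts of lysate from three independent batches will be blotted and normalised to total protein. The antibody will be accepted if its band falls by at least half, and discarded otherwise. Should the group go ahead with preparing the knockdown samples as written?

The decision rests on the band falling by half, so both outcomes need to mean what the group assumes.

A fall could reflect general damage, but the mCherry worms receive the same pulse and dsRNA load, and normalising to total protein covers differences in recovery. Off-target silencing of a close relative is conceivable, but a large fall at the expected size would still be good evidence of specificity.

An unchanged band is more troublesome, because a good antibody gives exactly that result when knockdown fails. Could old protein hide the silencing? Probably not entirely, since this protease accumulates as the gut develops, and much of the day-six pool should be newly made. The dsRNA length is suitable, and 30 µg in 100 µL is 300 µg/mL, which is ample during the pulse.

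The remaining question is whether enough dsRNA reaches the gut cells. It is tempting to assume that the pulse completes delivery, but schistosomula also take up dsRNA from their medium, with ingestion offering a direct route to this tissue as the gut becomes active. When electroporated worms are transferred with their dsRNA, the pulse and days of soaking act together, so success with those pulse settings need not show that the pulse alone suffices. Here, three immediate washes remove the external dsRNA within hours of transformation, before feeding is established. The pulse may deliver enough, and results on this differ between laboratories, but there is a real risk of weak silencing. Three batches would all share that weakness, and nothing in the plan would distinguish it from a nonspecific antibody.

The group should therefore not prepare the samples as written. They should omit the washes and transfer each suspension, in a culture-compatible buffer, into its well, leaving about 27 µg/mL dsRNA (30 µg in 1.1 mL) in both arms. They should also reserve worms from each batch for RT-qPCR, using primers outside the dsRNA region, and discard the antibody only if its band persists despite strong transcript loss.

With continued exposure, a specific antibody's band will probably fall by more than half. How much the washes would have cost is uncertain, but keeping the dsRNA costs almost nothing.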